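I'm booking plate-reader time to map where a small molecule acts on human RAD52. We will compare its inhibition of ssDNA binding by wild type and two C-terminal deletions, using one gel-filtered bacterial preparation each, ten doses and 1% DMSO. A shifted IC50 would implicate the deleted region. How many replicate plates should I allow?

All your plates will draw on the same three stocks of a self-assembling protein. If stocks differ in their blend of assembly states, that bias recurs in every well, and repetition cannot remove it.

RAD52 deletions can increase closed rings at the expense of open ones, which can bind DNA about tenfold more tightly. Weaker binders are generally easier to compete off, so I suspect you could get a lower IC50 and implicate the wrong region.

Book column time first. Findings differ among labs, and gels, intact mass and circular dichroism won't reveal what you have. Check each stock by high-resolution cation exchange (0.2–0.6 M NaCl, pH 7.0), assigning peaks by electron microscopy. Then compare matching forms, preferably open, at equal ring concentrations. Run three pilot plates on those pools and let their scatter set the final number.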